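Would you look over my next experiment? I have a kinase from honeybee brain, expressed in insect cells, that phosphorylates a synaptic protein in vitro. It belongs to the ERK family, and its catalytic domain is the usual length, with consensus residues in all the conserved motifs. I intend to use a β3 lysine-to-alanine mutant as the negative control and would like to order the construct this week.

Order the lysine mutant and use it as you planned. You can reasonably expect it to give a signal close to background.

That choice becomes doubtful when a kinase has atypical catalytic motifs or large insertions in its core, as some divergent DYRKs do. There the same substitution may spare around half the activity, and it pays to compare a series of mutants first. Your domain has normal length and consensus motifs, so there is no reason for that extra cloning.

Prepare the mutant and wild type on the same day, and take cells without the construct through the purification as a mock. Match the enzyme concentrations on a stained gel. Find an incubation time over which wild-type labelling rises linearly, then run all three preparations on the synaptic protein in replicate. Keep the exposure below saturation, subtract the mock signal, and report the mutant as a fraction of wild type. Loss of labelling with the mutant supports your conclusion that the bee kinase is responsible.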